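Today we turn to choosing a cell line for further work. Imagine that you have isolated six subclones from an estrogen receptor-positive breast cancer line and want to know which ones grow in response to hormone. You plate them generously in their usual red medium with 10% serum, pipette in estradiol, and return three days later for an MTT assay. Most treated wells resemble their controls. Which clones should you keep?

A quick ranking could discard responsive clones as hormone independent. As these cells grow, they release unidentified factors that stimulate growth and weaken the response to estradiol. Your ranking may therefore reflect what has collected in each well. Nor should you assume that the receptors were already full, because this medium contains only around 7 pM estradiol and phenol red does little.

So start sparsely, at roughly 10,000 cells/mL. The next morning, take off all the medium and give fresh, warm medium already containing 1 nM estradiol or the same amount of solvent. Do that again each day. Removal is what matters, and a second dose, a larger dose or a deeper well of medium will not substitute for it.

For each clone, subtract the blank and divide the treated signal by its own vehicle signal, then confirm by counting cells. Controls may grow more slowly, so look for accidental cell loss too. The evidence comes from a single laboratory, and clones benefit unequally, so include unchanged wells to measure the difference yourself.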